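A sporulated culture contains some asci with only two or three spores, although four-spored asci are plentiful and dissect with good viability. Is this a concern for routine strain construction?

No. Some two- and three-spored asci are normal in a sporulated yeast culture. Cells that run short of carbon often package only some of their four meiotic nuclei, and plentiful tetrads with good viability show that meiosis is working well.

Carry on dissecting the four-spored asci, and choose your strains from complete tetrads in which the markers segregate 2:2. Focus up and down before passing over an apparent triad, as the fourth spore often lies beneath the other three.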